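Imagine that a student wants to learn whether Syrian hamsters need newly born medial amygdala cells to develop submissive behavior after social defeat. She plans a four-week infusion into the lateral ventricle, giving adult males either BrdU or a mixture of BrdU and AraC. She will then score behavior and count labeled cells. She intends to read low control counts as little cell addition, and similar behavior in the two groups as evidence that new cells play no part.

**Question 1. Why would neither reading be safe?**

Both assume that the drugs work in the amygdala. In rats, BrdU delivered to the ventricle marks many cells close by but few or none in lateral regions. AraC delivered there reduces periventricular counts while medial amygdala counts stay about the same. This is probably because effective concentrations do not extend far from the ventricles. Hamsters may differ, but the rat pattern is a reason to check, since it would produce both of her negative findings even if new cells were present and important.

**Question 2. What should she do before the behavioral study?**

Above all, she should find out whether AraC lowers the count in her target. She assigns a few hamsters to AraC and a few to vehicle, keeping the age, dose and duration of the intended study. All receive BrdU intraperitoneally once a day for the whole treatment period. The usual range in rats, 50–200 mg/kg, is a starting point, and she picks the lowest dose giving reliable counts without impaired growth. She counts the medial amygdala and a periventricular positive control, treating the numbers as relative measures. For each region she computes:

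Knockdown = 1 − (mean AraC count ÷ mean vehicle count).

A fall in the amygdala lets her proceed. No fall in either region calls for a look at the pump, dose and sample size.

**Question 3. Suppose the AraC mean were half the vehicle mean beside the ventricle, but equal to it in the amygdala. What should she decide?**

Knockdown would be 0.5 in the control and zero in the target. The infusion would be working, yet unable to test the role of new amygdala cells. She should try local infusion next and postpone the defeat experiment until she has confirmed that it reduces amygdala counts.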